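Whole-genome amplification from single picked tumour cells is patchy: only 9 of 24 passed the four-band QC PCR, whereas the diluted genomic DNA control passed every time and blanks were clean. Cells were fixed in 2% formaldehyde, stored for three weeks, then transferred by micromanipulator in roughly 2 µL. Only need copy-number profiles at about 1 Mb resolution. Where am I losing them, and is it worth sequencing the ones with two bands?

My best bet is fixation followed by three weeks of storage. Your control shows that the chemistry works, but doesn't test lysis or transfer.

- Crosslinked, aged DNA gives partial patterns, usually losing the longest products first. Fix in 1 to 2% formaldehyde for 10 to 15 minutes, wash well, pick within a day or two and store the tubes at −80 °C. Overnight proteinase K digestion helps if your kit allows it.
- Carrying over 2 µL may dilute the lysis mix, as some kits expect about 1 µL. Match the specified volume.
- Missed transfers give no bands. Watch each cell leave the capillary, use low-bind tubes and spin down.
- Apoptotic cells amplify poorly, so pick those with intact nuclei.

To distinguish these, amplify about eight each of unfixed, freshly fixed and stored cells, adding genomic DNA in 2 µL of picking buffer as an inhibition control. Blanks across all cell groups suggest transfer, while band loss in fixed or stored cells implicates that step.

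Yes, sequence the two-band cells, as they are often usable at 1 Mb. Pilot four alongside two passing cells at roughly one million reads each, ideally with a similarly treated leukocyte. Judge them on bin-to-bin noise and clear segments. If noisy, try 2 to 5 Mb bins, and distrust small private losses.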